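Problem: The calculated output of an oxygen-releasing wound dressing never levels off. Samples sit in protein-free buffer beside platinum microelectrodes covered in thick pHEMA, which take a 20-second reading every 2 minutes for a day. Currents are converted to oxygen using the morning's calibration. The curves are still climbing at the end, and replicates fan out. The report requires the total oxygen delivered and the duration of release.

Likely cause: Measuring this often can raise the electrode's current magnitude by well over half in a day, inflating both delivery and duration. A pause long enough to replenish oxygen does not prevent this. Hourly measurement typically adds just a few percent.

Check: Return the sensors to air-saturated buffer at the calibration temperature and let them equilibrate fully. Readings above their original values suggest pulsing drift.

Remedy: Repeat with fresh sensors and far fewer pulses, starting at one per hour. The maximum count is your drift tolerance divided by the gain per pulse. For 3% and roughly 0.1%, that is 30 pulses, or one every 48 minutes. Avoid salvaging the old curves with a common baseline, since each sensor gains differently. Resolving a release burst lasting minutes requires a faster membrane.

Confirmation: The 0.1% value has limited support. Without dressing or protein, hold oxygen and temperature steady for a day, with three sensors on your schedule and three hourly. Fit each pulse's mean magnitude over its last 5 seconds against time. Percent gain per pulse equals 100 × slope × interval / initial magnitude.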